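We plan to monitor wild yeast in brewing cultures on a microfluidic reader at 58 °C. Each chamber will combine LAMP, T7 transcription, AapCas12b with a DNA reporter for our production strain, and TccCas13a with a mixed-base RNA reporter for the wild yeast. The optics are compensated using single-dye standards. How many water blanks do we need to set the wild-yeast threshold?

Spectral bleed-through is the familiar concern, but your dye compensation deals with that. I would ask instead whether water represents a negative sample. Where detectors share a chamber, one that is switched on may attack the other's reporter, creating background that no inactive blank contains.

Your clean cultures will all activate AapCas12b, which can cleave mixed-base RNA. A threshold based on water could then condemn good batches. Not every lab sees this interference, and your temperature and device need their own check.

Load abundant production-strain target alone and compare its RNA channel with water. Also screen each activated enzyme against each candidate reporter at 58 °C, using about 100 nM enzyme and guide for Cas12b and 1 µM reporter in amplification buffer. Include poly(U), which AapCas12b spares under the conditions tested so far. If nothing crosses over, keep your design. If the production strain lights the RNA channel, retain TccCas13a only for an internal control, and detect wild yeast with HheCas13a and poly(U), first verifying that it gives a usable signal in the complete chamber reaction. Then set your threshold using pure production cultures.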